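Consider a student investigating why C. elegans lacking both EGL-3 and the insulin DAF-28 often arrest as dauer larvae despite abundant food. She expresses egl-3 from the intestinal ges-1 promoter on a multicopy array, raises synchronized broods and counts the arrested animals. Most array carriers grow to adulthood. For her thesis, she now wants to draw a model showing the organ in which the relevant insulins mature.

Her experiment establishes that intestine can supply the enzyme, but leaves the site of cleavage unknown. In insulin-dependent dauer formation, intestinal convertase can equal or surpass neuronal convertase even when key substrates are detectable only in neurons. Secretion is one possible explanation. The evidence is narrow, however, and laboratories differ: other phenotypes are fully rescued from particular neurons and not from gut. She should check her own case by comparing intestine, neurons and muscle at similar expression levels against non-transgenic siblings. To learn where EGL-3 is normally needed, she must remove it from each native tissue and confirm with single-copy rescue.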